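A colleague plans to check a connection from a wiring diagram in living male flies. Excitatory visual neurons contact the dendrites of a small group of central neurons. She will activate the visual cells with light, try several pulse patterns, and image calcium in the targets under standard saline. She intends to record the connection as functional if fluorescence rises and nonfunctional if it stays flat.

Flat traces arise both when a connection does nothing and when inhibition conceals its effect, as happens between LC10a and aDN neurons in males. Her plan confuses these cases. She should bathe silent preparations for 15 minutes in 150-300 µM picrotoxin plus 50 µM CGP54626, then restimulate and image the dendrites with both blockers present. Only stimulus-locked signals absent from vehicle controls and drug-treated, retinal-free flies count. Such signals could come through a newly released relay, though the direct contact is the likelier route. Unless her connection uses the blocked receptors, she should add this step before scoring it.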